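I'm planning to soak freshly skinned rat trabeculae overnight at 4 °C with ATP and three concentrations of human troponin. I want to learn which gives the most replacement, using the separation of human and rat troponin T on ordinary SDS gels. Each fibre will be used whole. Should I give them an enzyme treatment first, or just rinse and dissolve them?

Tissue left soaking can be changed by its own enzymes, as when unfixed brain breaks itself down in a warm staining bath. Your troponin I may well reach about 0.9 mol phosphate per mol, probably through kinases that survive skinning. Anyone needing an unphosphorylated force baseline would follow the exchange with lambda phosphatase.

That drift only misleads if the readout depends on phosphate, however. You are counting human against rat troponin T, and phosphorylating troponin I cannot turn one into the other. Simply rinse away unbound complex, dissolve the fibres, and divide the human band by the sum of both.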